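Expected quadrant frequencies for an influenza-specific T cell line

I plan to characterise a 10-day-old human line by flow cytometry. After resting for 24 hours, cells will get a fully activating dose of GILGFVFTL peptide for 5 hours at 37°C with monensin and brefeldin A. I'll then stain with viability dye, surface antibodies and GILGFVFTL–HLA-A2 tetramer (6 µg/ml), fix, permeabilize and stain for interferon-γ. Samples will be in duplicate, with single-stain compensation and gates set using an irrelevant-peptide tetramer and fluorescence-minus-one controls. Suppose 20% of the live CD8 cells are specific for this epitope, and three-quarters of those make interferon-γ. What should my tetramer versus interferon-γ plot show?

If both stains reported independently, you would see 15% of live CD8 cells double positive, 5% tetramer-positive only and 80% double negative. That requires the specific cells to keep their T cell receptors on the surface until you add the tetramer.

They will not. Strong peptide stimulation drives receptor internalisation and degradation, and five hours at a fully activating dose is ample time for much of the surface receptor to disappear. Brefeldin A and monensin do not prevent this, and they impede delivery of new receptors. Tetramer binding needs several receptors close together, so staining falls steeply, particularly on the strongly triggered cells that make interferon-γ. Your gating controls cannot restore that signal.

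Measure the specific fraction by tetramer staining an unstimulated aliquot, and measure interferon-γ in a parallel stimulated aliquot, subtracting unstimulated background. These should give about 20% and 15%, from which you can infer that three-quarters respond. Staining with tetramer before stimulation can preserve some label, but needs validation because the tetramer itself can activate cells.

With the protocol as written, expect about 15% of CD8 cells to be interferon-γ-positive, with many, probably most, appearing tetramer-dim or negative. The double-positive quadrant will hold well under 15%, the tetramer-only quadrant up to about 5%, and the double-negative quadrant about 80–85%. The apparently tetramer-negative cytokine producers will be your specific cells.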